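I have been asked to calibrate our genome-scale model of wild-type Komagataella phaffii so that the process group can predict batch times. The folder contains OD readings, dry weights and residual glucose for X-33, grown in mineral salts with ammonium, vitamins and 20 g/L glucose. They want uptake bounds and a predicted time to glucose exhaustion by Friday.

Batch time is roughly ln(final biomass/initial biomass)/µ, so an underestimated µ stretches every prediction. Can I treat this µ as the maximum? I see no histidine in the recipe, and X-33, despite its label, grows slowly without it because of the C557G substitution in His4. I could end up encoding a weak biosynthetic enzyme as a ceiling on glucose uptake.

I know of no dependable correction factor, so I need new curves. For the wild-type model I will request Y-11430 (CBS7435), since X-33 also retains more than 70 other GS115 mutations.

If the process will use X-33, it needs its own calibration with histidine in both seed and batch. Their glucose should give about 10 g/L dry cells, which at 10–15 mg per gram need 100–150 mg/L histidine. I will ask for replicates at 0, 150 and 300 mg/L, fit hourly ln(OD) over the exponential stretch, and accept a dose once doubling brings no gain. That model must allow histidine uptake, capped at measured consumption.

Anything I deliver on Friday will be marked provisional.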